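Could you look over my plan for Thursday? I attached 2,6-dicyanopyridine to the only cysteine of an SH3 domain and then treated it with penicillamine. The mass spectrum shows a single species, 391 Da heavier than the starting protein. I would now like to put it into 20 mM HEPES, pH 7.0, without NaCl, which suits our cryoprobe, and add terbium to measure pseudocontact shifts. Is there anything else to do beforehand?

Your buffer change can go ahead. Leaving out salt causes trouble while the aminothiol still has to condense onto the nitriles. At that stage, dilute reagent and low salt can leave the site unfinished, which is why one uses 0.5 M aminothiol and 300 mM NaCl. Your 391 Da is 127 for the dicyanopyridine plus twice 132 for penicillamine, so both nitriles have already reacted and there is nothing left to drive.

Desalt into the HEPES as you intended, removing the free penicillamine along the way. Read the absorbance at 280 nm in a 1 cm cell, and divide it by the sum of the domain's own extinction coefficient and 5400 M⁻¹ cm⁻¹ for the tag. That gives the molar concentration on which to base your metal additions.

Next, split the sample. Bring one portion gradually to about 0.6 equivalents of terbium, and treat the other likewise with diamagnetic yttrium. Going well beyond that can broaden peaks or precipitate the domain. Record matching spectra and subtract the yttrium chemical shifts from the terbium ones.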